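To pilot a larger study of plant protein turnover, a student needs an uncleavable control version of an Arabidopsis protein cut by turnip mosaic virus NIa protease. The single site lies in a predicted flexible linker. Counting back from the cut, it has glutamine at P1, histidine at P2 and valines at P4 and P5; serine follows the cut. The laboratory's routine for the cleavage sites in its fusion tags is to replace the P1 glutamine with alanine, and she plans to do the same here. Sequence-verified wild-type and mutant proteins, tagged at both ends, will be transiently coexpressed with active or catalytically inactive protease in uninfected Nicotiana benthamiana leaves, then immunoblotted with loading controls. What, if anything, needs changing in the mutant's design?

Let's see what could fool her. A plant protease might nick that flexible linker, but the inactive NIa lanes would reveal it. A fragment might be degraded, but with both ends tagged and loading controlled, she can look for its partner or for loss of full-length protein. So the assay seems fine.

Now, what does the protease see? The wild type reads V-V-X-H-Q-S, where X is the unspecified P3 residue. This enzyme favours valine at P4, histidine at P2, glutamine at P1 and a small residue, such as serine or alanine, after the cut. Replacing the glutamine should badly impair cleavage at that bond.

But the mutant reads V-V-X-H-A-S, so could the enzyme sit somewhere else? Slide it one residue towards the N terminus. The old P5 valine now fills P4, histidine becomes P1, and her new alanine lands just after the cut, where the wild type would have offered a less favourable glutamine. Her substitution has actually improved that side of an overlapping site.

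Would it be cut? Histidine is a poorer P1 residue than glutamine, and X may suit P2 badly. Still, histidine can make some similar hydrogen bonds, and abundant protease has days to work in the leaf, so I can't dismiss it. The products would differ by just one residue and look identical on the blot, leaving her with a cleavable control and no obvious explanation.

Both alignments rely on a valine at P4, so removing both valines should disable both, and in a flexible linker that is unlikely to disturb folding. I'd keep the glutamine-to-alanine change and also replace the two valines with glycines, giving G-G-X-H-A-S, then run the coexpression as planned.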